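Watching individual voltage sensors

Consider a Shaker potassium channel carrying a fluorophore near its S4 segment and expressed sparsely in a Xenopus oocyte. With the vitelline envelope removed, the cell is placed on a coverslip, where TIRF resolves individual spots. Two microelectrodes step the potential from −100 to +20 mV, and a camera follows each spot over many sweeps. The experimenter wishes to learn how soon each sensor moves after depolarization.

Rest the oocyte on a thin, saline-filled cushion of polyethylenimine (PEI). Without a conducting gap, the observed membrane charges late and its sensors appear sluggish. Merely discouraging adhesion with albumin provides scarcely any space. Long-chain PEI, polycation though it is, provides that gap while leaving fluorophores within the evanescent field. Incubate cleaned glass for half an hour in saline containing about 8.6 mg/mL of 750 kDa PEI, then wash well and leave it submerged. Speed below a millisecond is not assured, so measure local charging with di-8-ANEPPS and verify rapid transitions by cut-open fluorimetry.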